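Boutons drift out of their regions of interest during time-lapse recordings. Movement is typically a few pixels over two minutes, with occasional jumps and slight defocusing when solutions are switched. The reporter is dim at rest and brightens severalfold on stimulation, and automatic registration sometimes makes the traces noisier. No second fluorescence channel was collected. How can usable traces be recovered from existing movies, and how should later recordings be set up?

Registration is probably mistaking brightening for movement and chasing noise in dim frames. Estimate rigid shifts from averages of 5 to 10 unstimulated frames, interpolate through responses, and apply them to the raw movie, treating each jump as a new segment.

Draw slightly generous regions on a response average, subtract local background, and calculate ΔF/F. If alignment fails, reposition regions per segment. Exclude defocused frames, since lateral registration can't repair them, and check that unstimulated stretches stay flat.

Next time, add a stable red marker or fluorescent beads and register on that channel. Use hardware focus lock, clamp the coverslip firmly, and allow 20 to 30 minutes for thermal settling. Match solution temperatures and flow rates, and test with a buffer-to-buffer switch first.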